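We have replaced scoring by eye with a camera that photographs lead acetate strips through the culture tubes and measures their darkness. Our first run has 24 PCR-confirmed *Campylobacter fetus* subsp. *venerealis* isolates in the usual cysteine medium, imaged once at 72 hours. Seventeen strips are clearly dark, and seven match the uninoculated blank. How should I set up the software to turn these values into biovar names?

Have it call the seventeen intermedius and mark the seven as pending. A camera cannot measure stain that has yet to form, and something like a fifth of intermedius cultures still look blank at 72 hours.

Keep incubating, sealed and alongside the blank, and take another image at five days. Assign newly darkened tubes to intermedius, which should capture most of the stragglers. Send the rest for L-cysteine transporter PCR, calling venerealis for 310 bp and intermedius for 714 bp. As this schedule is only lightly validated, compare both images with PCR during your early runs.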